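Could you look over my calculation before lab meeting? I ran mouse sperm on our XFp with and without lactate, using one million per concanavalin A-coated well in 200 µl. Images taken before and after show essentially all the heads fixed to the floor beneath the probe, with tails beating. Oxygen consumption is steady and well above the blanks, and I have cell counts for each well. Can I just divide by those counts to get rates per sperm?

Yes, divide each blank-corrected rate by that well's sperm count. A different denominator is needed when sperm swim throughout the well, because the 2 µl measuring chamber then holds only 1% of them. That situation calls for about eight million cells and normalization to the chamber's share. Your images show that the sperm stayed attached beneath the probe, so essentially all of them contributed. Applying the volume correction would inflate your results about a hundredfold. Keep your present load and compare the lactate and control groups as planned.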